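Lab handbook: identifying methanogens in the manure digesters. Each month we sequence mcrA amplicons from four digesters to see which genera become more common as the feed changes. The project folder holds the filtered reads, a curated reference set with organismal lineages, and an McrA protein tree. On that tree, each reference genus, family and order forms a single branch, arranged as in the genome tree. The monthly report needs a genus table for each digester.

Most people would first train a naive Bayesian classifier on the ordinary lineages, and here that is the right choice. It falters for genes such as nrfA, whose clades cross phyla and scatter the bootstrap votes. Those genes need a clade prefix on every rank. Our protein tree follows the genome tree, so the existing names already describe the gene's branches and prefixes would add little.

1. Cluster the reads with the lab's usual settings, keeping them fixed so that the months remain comparable.
2. Run classify.seqs on the OTU representatives with the reference lineages unchanged. Similar references share names, so their votes reinforce one another.
3. Set the bootstrap cutoff by classifying held-out references. The score expresses support rather than percent identity, and this check shows how often supported names are wrong.
4. Report the deepest supported taxon for each OTU. A short read or a missing close relative can still prevent a genus call.
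5. Sum the counts by genus for each digester, listing unresolved OTUs separately so that they stay in the totals.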